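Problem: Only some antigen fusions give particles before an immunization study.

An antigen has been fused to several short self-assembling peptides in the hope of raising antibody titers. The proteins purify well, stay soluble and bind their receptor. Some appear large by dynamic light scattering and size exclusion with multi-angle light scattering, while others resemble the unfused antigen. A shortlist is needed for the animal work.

The usual response is to advance only particle formers, but this can discard a fusion that looks monomeric by both methods yet is substantially more immunogenic. Unless the product or its epitopes require assembly, set no minimum size and include apparent monomers. Slightly slower receptor dissociation or better lymph node retention at 72 hours, relative to unfused antigen, may reveal differences that sizing misses. Evidence for these hints is thin, so never exclude on them. Decide by immunizing alongside the same antigen unfused, with matched dose and adjuvant.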